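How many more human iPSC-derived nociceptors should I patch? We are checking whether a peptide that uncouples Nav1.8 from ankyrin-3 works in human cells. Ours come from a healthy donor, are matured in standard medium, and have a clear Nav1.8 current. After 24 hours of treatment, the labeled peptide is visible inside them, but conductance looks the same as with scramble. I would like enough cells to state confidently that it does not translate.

**Best answer:** Change the conditions before adding cells. Your neurons are unstimulated, and no reduction is exactly what an effective peptide would be expected to give there. The interaction matters in a sensitized cell, most likely because ankyrin keeps channels recruited by protein kinase A from being internalized.

Start with scramble alone. Expose some coverslips to 250 µM 8-Br-cAMP for 30 minutes at 37°C, patch promptly, and look for higher conductance than in untreated sister wells. Measure total sodium conductance too, since the tetrodotoxin-resistant increase can be modest. Do not skip this pilot, because the evidence is slim even in animal neurons and your line may behave differently.

Once that works, keep your 24-hour pretreatment and finish it with the same cAMP exposure for both peptide and scramble. Time each coverslip separately, interleave the groups, and retain a few resting wells. Compare resistant conductance between the stimulated arms, accounting for differentiation batch. For 80% power, allow about 16 × (SD/difference)² cells per arm. You can claim failure to translate only if the cells demonstrably sensitized and your interval rules out a worthwhile reduction.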